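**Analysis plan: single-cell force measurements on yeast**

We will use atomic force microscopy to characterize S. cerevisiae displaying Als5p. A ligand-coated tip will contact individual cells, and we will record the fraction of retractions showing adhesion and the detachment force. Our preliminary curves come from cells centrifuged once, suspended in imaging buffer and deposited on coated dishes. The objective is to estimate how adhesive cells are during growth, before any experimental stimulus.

**Primary sample.** The estimate will come from never-centrifuged cells, grown in buffered medium, pipetted slowly onto dishes, allowed to settle and probed in that medium. Preliminary curves will be excluded because a single spin with gentle resuspension can activate Als5p before the tip arrives. Bead binding can rise by more than half. The corresponding change in force curves is uncertain and will be measured.

**Primary outcome.** Since probing also applies force, we will analyze only a fixed, small number of first contacts per cell, holding contact force, dwell time and retraction speed constant.

**Handling comparison.** At least two cultures will each provide triplicate dishes of untouched cells (U), spun and resuspended cells (S), and cells additionally vortexed for one minute at 2,500 rpm (V), all in the same medium. For each culture, we will report U as baseline adhesion frequency, S/U as the preparation effect and V/U as total inducibility. Empty-vector and amyloid-impaired controls should show no activation.

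**Imaging buffer.** An exchange will be permitted only if its rehearsal in the culture's own medium matches U within a prespecified margin. Resting spun cells will not be assumed to restore baseline.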